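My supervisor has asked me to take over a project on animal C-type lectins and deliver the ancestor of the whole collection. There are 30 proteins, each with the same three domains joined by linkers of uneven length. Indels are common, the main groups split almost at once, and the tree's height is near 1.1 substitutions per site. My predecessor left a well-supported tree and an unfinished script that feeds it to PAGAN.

Before finishing that script, I should ask whether it suits my node. For a shallow ancestor, supplying the tree would make sense. For the root of such a divergent radiation, PAGAN can do worse with the right guide than with its own, as can Clustal Omega.

Three domains with variable linkers point me to MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which usually reaches the deepest ancestor more accurately than phylogeny-aware methods. The inherited tree still has two jobs. It will guide a second alignment in PRANK, where it helps regardless of depth, and it will underlie both marginal reconstructions. I need full, untrimmed alignments and likelihood-based indel calls.

Wherever the two roots conflict, I will claim no certainty. Swollen linkers would worry me, since leaving homologues unaligned seems less forgivable than packing columns too tightly.

Real lectins may not follow simulation-based advice. I can simulate on our tree, align each estimated root to the known one, and score 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.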